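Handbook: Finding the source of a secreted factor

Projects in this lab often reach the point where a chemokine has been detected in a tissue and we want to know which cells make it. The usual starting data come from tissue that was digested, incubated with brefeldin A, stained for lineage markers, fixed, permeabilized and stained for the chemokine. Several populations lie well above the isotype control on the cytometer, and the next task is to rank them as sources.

Do not rank them yet. After permeabilization, the antibody sees protein on the outside of a cell as well as inside it. Cells that collect chemokine on receptors or heparan sulfate can therefore look like producers. An isotype control cannot expose this, because the staining is specific.

1. Keep brefeldin A present through digestion and incubation, about four hours altogether. It retains new protein, although it removes nothing already bound.
2. Split each sample in two. Stain one aliquot intact and cold, wash, then fix and permeabilize it. This surface measurement is the essential addition, since bound chemokine can survive collagenase.
3. Stain the other aliquot after permeabilization to measure total signal. Match the antibody, concentration and instrument settings so that the two are comparable.
4. Give each aliquot its own background control and subtract it from each subset's median intensity, because background differs between the procedures.
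5. For each subset in each sample, calculate internal signal = total − surface, and surface fraction = surface ÷ total. Rank on internal signal. Capture can supply over half of one subset's staining and little of another's.
6. Check the estimate by blocking intact cells with unlabeled antibody of the same clone before staining internally. Fixation alters staining, so subtraction is approximate.
7. Measure transcript in each subset by sorted-cell qPCR, single-cell RNA sequencing or in situ hybridization, because internal protein may have been endocytosed.
8. Examine other compartments, including endothelium and any tumor cells, since the main source may lie outside your gates.

Name a producer when internal protein and transcript agree. Mostly surface signal with little transcript suggests capture, without excluding some production or identifying the supplier. Evidence for subset-specific capture is narrow and this correction is unvalidated, so measure the surface fraction in your own tissue. Until then, report positive staining and state that the assay does not distinguish synthesized from surface-bound protein.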